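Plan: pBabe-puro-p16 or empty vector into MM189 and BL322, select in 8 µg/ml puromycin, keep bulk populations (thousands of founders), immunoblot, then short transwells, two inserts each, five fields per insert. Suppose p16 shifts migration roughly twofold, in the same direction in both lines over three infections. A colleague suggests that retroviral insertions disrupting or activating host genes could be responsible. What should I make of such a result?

I'll start with the virus, which does integrate near active genes and can alter them. But each pool has thousands of founders with different insertion sites. If one founder in a thousand gained migration, it would need to migrate roughly a thousand times better to double the average, or else take over the culture. Takeover is unlikely in early-passage pools, and it would have to recur in the same direction in two lines over three infections. The empty vector also integrates and carries the same LTRs, so I can't make insertions explain this.

What else do the cells meet? Puromycin inhibits translation, and 8 µg/ml is a fairly high dose, so a lower resistance level in the p16 pools could leave them stressed. However, both arms carry the same resistance cassette and survive the same selection, and a twofold effect would probably need visibly unhealthy cells. A day or two without drug removes that concern. Any polybrene is long gone, while trypsin, serum, the membrane and the stain are shared, with no evident reason to act very differently on the two arms.

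Then there is p16 itself, which can slow division and enlarge cells if Rb is functional. Could that change the count under the membrane without changing motility? A twofold difference from growth alone needs a full extra doubling in one arm, which a short assay doesn't allow. Pronounced senescent enlargement could hinder passage through the pores, but I'd see it in the cultures, and equal viable inputs with a parallel plated well would cover cell number and attachment.

I'd take the result as good evidence that p16 expression, confirmed by the blot, changes transwell migration about twofold in these two lines, in the direction observed. Insertional mutagenesis is not a credible explanation, and I wouldn't map integration sites. Whether the effect runs through CDK4/6 and Rb is the next question.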